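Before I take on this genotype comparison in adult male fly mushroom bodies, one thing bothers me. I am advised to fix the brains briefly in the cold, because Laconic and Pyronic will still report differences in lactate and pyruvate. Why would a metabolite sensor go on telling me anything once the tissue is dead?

Why the signal survives is unsettled, but it does survive. In fixed γ lobes, Ldh knockdown raises Laconic's YFP/CFP, meaning less lactate, and lowers Pyronic's. The lactate difference may exist at rest or may arise during dissection and early fixation. The genotypes separate either way, so I need live imaging only for dynamics or resting-level claims. I will dissect in PBS, fix all genotypes identically in ice-cold 4% paraformaldehyde for 30 to 45 minutes, compare autofluorescence-corrected ratios, and report a relative difference in fixed tissue.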